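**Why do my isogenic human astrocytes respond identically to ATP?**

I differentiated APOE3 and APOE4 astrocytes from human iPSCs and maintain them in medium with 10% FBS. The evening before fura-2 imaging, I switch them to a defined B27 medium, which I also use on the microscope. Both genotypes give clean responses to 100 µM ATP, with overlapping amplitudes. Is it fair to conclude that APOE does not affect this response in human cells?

**Best answer**

Not yet, because you have only looked after taking serum away. Immortalized APOE3 astrocytes normally peak at less than half the APOE4 height in serum, but catch up within 2-5 minutes of its removal. That state lasts overnight, and B27 does not prevent it. This is known from just one pair of lines, so you need to test whether your human cells do the same.

Divide sister coverslips of each genotype into three groups. After dye loading, rest them all for 20-30 minutes in phenol-red-free medium with 10% FBS.

1. Record the first group with 10% FBS still present.
2. Record the second after five minutes without serum.
3. Withdraw serum from the third for five minutes, restore it for five, and record.

Always dissolve the ATP in the matching bath. Measure the rise in background-corrected F340/F380, rule out dye saturation, and test the genotype-by-medium interaction over at least three independent cultures.

A reversible increase confined to APOE3 would indicate that withdrawal masks the difference. Confirm it with a second serum lot, and report donor sex, which may also matter.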